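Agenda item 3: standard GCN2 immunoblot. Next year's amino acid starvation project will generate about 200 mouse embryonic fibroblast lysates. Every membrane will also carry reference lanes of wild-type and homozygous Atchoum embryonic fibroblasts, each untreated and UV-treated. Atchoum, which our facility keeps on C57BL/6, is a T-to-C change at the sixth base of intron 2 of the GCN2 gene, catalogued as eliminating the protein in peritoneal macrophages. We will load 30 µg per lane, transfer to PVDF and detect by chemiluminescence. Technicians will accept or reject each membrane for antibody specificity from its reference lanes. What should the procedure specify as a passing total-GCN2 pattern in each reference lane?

I expect wild-type fibroblasts to give a band near 190 kDa, and 30 µg on PVDF should be enough to see it. UV activates GCN2 through phosphorylation, so a total-protein antibody should detect it with or without treatment. I have no reason to demand an increase, and a slight mobility shift would be harmless. Poor transfer of such a large protein would show itself in those same lanes.

It is tempting to require two blank Atchoum lanes, but I need to ask what the mutation guarantees. The sixth base of an intron contributes to donor recognition, yet lies outside the nearly invariant GT. The coding sequence is intact, and changes at this position often allow some correct splicing. How much depends partly on the cell's splicing factors. Any in-frame exon skipping could also yield a slightly shorter protein that I could not resolve from full-length GCN2.

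The catalogue tells me that protein was undetectable in peritoneal macrophages. It does not establish absence in embryonic fibroblasts at our exposure settings. Homozygosity excludes a wild-type allele but not leaky splicing, and UV treatment provides no independent negative. I don't know that these cells retain GCN2, but if they do, a technician could not distinguish it from cross-reactivity, and a good antibody could fail membrane after membrane across 200 lysates. Merely requiring a weaker band assumes a reduction I cannot quantify. Specificity needs a lysate that cannot contain the epitope.

I would require a clear band near 190 kDa in both wild-type lanes, with no UV increase needed. Neither Atchoum lane should fail a membrane for showing that band, since residual GCN2 is a real, though unproven, risk. Add one lane of verified GCN2-knockout fibroblasts lacking the antibody's epitope, and require the band to be absent there. I am confident in that criterion.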